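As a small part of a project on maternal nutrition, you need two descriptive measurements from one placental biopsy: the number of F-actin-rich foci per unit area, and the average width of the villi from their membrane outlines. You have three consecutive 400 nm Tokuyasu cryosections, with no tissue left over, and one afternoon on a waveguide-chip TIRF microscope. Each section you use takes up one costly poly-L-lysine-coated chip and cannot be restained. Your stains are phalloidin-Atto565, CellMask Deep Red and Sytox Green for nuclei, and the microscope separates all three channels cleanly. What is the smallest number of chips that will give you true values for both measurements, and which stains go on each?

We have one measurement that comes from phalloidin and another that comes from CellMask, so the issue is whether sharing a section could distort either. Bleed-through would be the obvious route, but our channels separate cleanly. We cannot restain a section, though, so we should ask what else we are trusting when we combine stains. We are assuming that every bright spot in the phalloidin channel is still actin once the other dyes are present. With three different targets that seems reasonable, and thinking harder would not tell us where it fails.

Only trying the combination on these chips brings out the problem. Phalloidin paired with CellMask tends to give dense artefactual spots, just the sort of object we mean to count, while phalloidin with a nuclear stain stays clean. This is a qualitative observation with no established mechanism, so we cannot trust a correction or a changed staining order. A phalloidin-only section beside a co-stained one would make the difference visible. Fortunately, we never need actin and membranes in the same image, and we have sections enough to keep them apart.

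We should use two chips, as sharing one risks a falsely high count. The first gets phalloidin-Atto565 and Sytox Green, for foci and the tissue area they occupy. The second gets CellMask Deep Red for villus widths.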